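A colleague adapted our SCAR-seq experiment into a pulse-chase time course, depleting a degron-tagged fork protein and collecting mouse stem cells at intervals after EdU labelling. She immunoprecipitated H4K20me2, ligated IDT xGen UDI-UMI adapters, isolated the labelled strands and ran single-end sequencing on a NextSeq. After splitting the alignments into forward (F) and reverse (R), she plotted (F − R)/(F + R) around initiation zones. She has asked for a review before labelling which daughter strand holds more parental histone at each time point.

Most people would label the plots by the familiar rule that negative on the left and positive on the right means leading-strand bias. That rule assumes that the read matches the nascent strand. With her adapters, the complement is reported to be sequenced, so this shape in her present plots would mean lagging-strand bias. A single-end read is still read 1, and adding a chase does nothing to its orientation. The magnitudes and kinetics would be right while every strand label was wrong.

She should first inspect the pipeline for an existing strand swap. If there is none, she should multiply all scores by −1, giving **(R − F)/(R + F)**, and only then apply the familiar rule.

I would also ask for an MCM2-2A H4K20me2 sample taken through the same adapters, sequencing and code. It should strongly favour the leading strand, and a mirrored profile would mean that the sign is inverted. This control has the final say, because the reported adapter behaviour comes from a methods note without a direct comparison.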